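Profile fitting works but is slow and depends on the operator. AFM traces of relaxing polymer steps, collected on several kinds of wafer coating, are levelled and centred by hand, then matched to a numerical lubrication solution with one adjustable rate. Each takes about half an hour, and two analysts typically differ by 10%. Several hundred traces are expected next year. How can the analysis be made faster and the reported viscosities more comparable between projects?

I would script the whole fit against precomputed profiles, and report the result as an apparent viscosity until slip has been checked on each coating.

1. Solve the lubrication equation once for each thickness ratio and store the self-similar profiles. Each fit then needs only interpolation and stretching, which takes seconds.
2. Fit centre, offset and tilt together with width, using raw traces with flat terraces on both sides. This removes the manual choices. Your 10% spread corresponds to only 2.5% in width.
3. Flag structured residuals and departures from quarter-power growth for review. Early traces may need the full solution, started from the measured initial profile.
4. Validate on synthetic traces and about 20 old ones, then freeze the code version.
5. Record both thicknesses, sample temperature, annealing time, molecular weight, coating and assumed surface tension. Thickness enters cubed, so a 3% error costs about 9%. Include a shared reference sample in each project.

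The coatings may matter far more than the analysts. Slip speeds levelling by roughly 1 + 3b/h, for slip length b and mean thickness h, while leaving the fit looking excellent. For polystyrene on smooth amorphous fluoropolymer, b is tens of nanometres for short chains but plateaus near 300 to 350 nm above roughly 100 kg/mol, making a 200 nm film look about six times too fluid. Other systems need their own calibration. For each polymer and coating, measure about three total thicknesses at a fixed ratio. If apparent viscosity rises with thickness, fit viscosity and slip length jointly across the series, or fix viscosity from an identical film annealed alongside on bare silicon and report b.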